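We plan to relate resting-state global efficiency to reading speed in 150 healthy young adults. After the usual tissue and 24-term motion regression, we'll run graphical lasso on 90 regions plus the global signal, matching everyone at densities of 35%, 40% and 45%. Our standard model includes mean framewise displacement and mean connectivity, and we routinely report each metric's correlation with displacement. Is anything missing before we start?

A nuisance signal placed inside a penalized estimator can't be assumed to have been removed, possibly because its connections get shrunk. With graphical lasso, an extra global node leaves motion relationships unchanged, and it takes regression before fitting to reduce them.

That failure matters when there is appreciable motion dependence needing removal, as there is at about 5–25% density. All your graphs are well above that range. In denser graphs, graphical lasso on its own shows few motion effects, so you aren't depending on the extra node. The evidence is limited, but it concerns your kind of population, parcellation and preprocessing.

Go ahead at 35–45% with your standard model and reporting. You have no need to add a global regression step for this analysis.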